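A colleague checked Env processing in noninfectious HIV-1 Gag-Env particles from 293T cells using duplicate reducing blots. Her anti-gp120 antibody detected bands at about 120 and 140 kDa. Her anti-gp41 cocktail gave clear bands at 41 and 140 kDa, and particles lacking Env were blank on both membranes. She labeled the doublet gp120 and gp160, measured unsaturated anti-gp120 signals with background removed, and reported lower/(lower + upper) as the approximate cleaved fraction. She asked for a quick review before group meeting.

Her analysis stands. Trouble arises when a cocktail stains only free gp41 and that silence is taken to mean the whole doublet is gp120. Cocktails can miss precursor, so that pattern calls for an antibody to the membrane-proximal external region. Her cocktail, however, plainly stains the 140 kDa band, and the Env-free lane shows that the signal is specific. The band therefore carries both gp120 and gp41 epitopes, as gp160 should. She can present the preparation as a mixture, with her approximate ratio, without further blots.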